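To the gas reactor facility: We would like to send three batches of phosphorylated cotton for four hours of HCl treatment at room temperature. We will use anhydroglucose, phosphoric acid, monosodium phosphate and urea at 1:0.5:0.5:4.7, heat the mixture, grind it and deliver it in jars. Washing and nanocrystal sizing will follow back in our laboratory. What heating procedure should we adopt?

Thank you for the details. We would be receiving a crude reaction mixture, and inspection says little about those. Colourless ingredients can linger unseen long after the liquid has gone, then react under the next set of conditions.

Half of your solids will start as urea, which decomposes slowly. If heating ends early, even a clean-looking powder will blacken almost the moment we admit the gas, probably through urea or its products. Your washing would not recover any of the three batches.

Please cure at 105 °C with ventilation until mass loss has practically ended, budgeting about 72 hours. Send a plot of mass divided by initial dry solids for each batch, leaving hydration water out of the denominator. It should flatten near 0.5. We will expose a spoonful from each jar first, and return for further curing any batch whose sample turns black.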